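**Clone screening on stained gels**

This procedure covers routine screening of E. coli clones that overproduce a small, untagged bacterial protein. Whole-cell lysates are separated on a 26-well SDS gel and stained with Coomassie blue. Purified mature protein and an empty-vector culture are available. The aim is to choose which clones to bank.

1. Match all cultures for growth conditions and cells loaded, because sample composition can affect migration.
2. From the first screen, spike purified protein into empty-vector lysate before adding sample buffer. Lysate can slow small proteins, making correct clones look wrong against pure standard.
3. Run pure, spiked and unspiked controls alongside the clones. Slowing is documented only narrowly, so these lanes must show whether it occurs here.
4. Keep clones whose band matches the spiked standard and is absent from unspiked lysate, since that comparison allows for any shift.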